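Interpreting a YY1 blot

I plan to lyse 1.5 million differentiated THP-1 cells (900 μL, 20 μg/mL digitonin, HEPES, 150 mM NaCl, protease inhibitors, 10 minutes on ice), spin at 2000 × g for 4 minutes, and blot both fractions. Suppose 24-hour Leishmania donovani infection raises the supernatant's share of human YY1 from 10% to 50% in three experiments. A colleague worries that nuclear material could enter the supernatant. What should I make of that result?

I first ask what each step could do to a nucleus. Digitonin attacks cholesterol-rich membranes, and at 20 μg/mL for ten minutes on ice it should open the plasma membrane while sparing the cholesterol-poor nuclear envelope. HEPES contributes little, 150 mM NaCl is well below the salt normally used to strip transcription factors from chromatin, and 2000 × g readily pellets nuclei.

Could nuclear material still explain the shift? Going from 10% to 50% would require releasing roughly 45% of the previously pelleted YY1, in infected samples only. The uninfected cells show that the procedure itself releases at most about a tenth. Infection would have to make nuclei fragile on a large scale, which is unlikely in a healthy monolayer at 24 hours and would be evident from histone H3 or lamin in the supernatant.

Next I consider the inhibitors, since ordinary cocktails may miss the parasite metalloprotease GP63. Selective digestion of pellet YY1 could inflate the supernatant's share, but it would have to remove nearly 90% of that pool. That is improbable in a brief, cold, dilute extraction, and total full-length YY1 would visibly collapse.

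Finally, nuclear pores stay open after permeabilisation, so YY1 that infection had loosened from chromatin might seep out even while histones stayed put. This could contribute, although YY1 is large enough to cross slowly in the cold, and it would still reflect a real change in the protein's state.

I would therefore read the result as a real infection-induced shift of YY1 into the soluble pool, most likely relocation to the cytoplasm, with gross nuclear contamination an unlikely explanation. I would answer the colleague by probing cell-equivalent loadings for histone H3 or lamin and a cytosolic marker, and use immunofluorescence on fixed intact cells to confirm the location.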